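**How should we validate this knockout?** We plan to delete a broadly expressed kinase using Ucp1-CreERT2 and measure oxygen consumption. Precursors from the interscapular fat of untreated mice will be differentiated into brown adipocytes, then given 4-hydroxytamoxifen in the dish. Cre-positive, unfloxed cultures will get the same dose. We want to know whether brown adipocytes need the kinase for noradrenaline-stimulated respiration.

**Best answer**

People will worry that the inducer affects mitochondria, but your equally dosed controls account for that.

Letting one promoter choose the cells does resemble a known trap, in which other populations share the marker and their behaviour is ascribed to the target. T cells, for example, carry the Rorc reporter used to count innate lymphoid cells and inflate the tally. In a living mouse, your driver can recombine in some choroid plexus cells despite unchanged hypothalamic and striatal mRNA, so whole-animal studies should survey a reporter cross and name that site.

That problem requires another organ to be present and able to influence the readout. Your induction and measurement both happen in fat-derived cultures, with no brain attached. Validate as usual: run qPCR across the floxed exon, confirm protein loss by western blot, check that both cultures differentiate equally, and measure respiration.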